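A hasty reader of paired pipette recordings might conclude that rat hippocampal neurons rarely connect. Yet optical recording can reveal many more connections. The approaching pipettes possibly leak ATP and GTP that silence synapses, while the traces look clean. In general, a measurement can be technically excellent and still describe a system that it has changed.

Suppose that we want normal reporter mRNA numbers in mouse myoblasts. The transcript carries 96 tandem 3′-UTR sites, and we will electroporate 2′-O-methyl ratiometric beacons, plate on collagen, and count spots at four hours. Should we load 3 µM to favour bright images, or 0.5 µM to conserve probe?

The beacon, like the pipette solution, reaches its target before any reading is taken, and crisp spots reassure no more than clean traces. The error may run the other way, however, making the myoblasts seem richer in RNA than they are.

In fibrosarcoma cells, these beacons raise mRNA and protein by 24 hours at 1.6 µM and above, probably through stabilisation, whereas 0.4–0.8 µM gives full attainable detection without noticeable change. Lines differ, so inflation in myoblasts is only a suspicion. Start with 0.5 µM, and titrate around it against coding-region single-molecule FISH to find the lowest plateau dose. Separately, compare mRNA and protein at four and 24 hours with cells electroporated without probe.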